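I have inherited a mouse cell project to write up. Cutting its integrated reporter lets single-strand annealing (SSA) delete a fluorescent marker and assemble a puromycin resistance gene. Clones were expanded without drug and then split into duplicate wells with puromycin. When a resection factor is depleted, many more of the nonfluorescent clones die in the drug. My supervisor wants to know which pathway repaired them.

I am tempted to say end joining, but death in puromycin only shows missing resistance. A correctly rebuilt gene might be silent, so every sensitive clone could still be SSA. The evidence for such misscoring is thin and comes from yeast, so I need to check these cells.

I will sequence junctions from 10–20 sensitive, nonfluorescent clones per condition, using the drug-free wells, and credit SSA with whatever share of that class carries its product. End joining requires its own junction. To detect delayed annealing, I will run qPCR time courses of both cutting and product.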